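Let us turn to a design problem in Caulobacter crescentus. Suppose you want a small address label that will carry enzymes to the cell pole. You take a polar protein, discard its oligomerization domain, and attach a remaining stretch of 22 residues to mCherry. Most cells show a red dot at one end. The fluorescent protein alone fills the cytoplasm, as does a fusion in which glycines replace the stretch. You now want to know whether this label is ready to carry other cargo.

First move the label onto a strictly monomeric tag, superfolder GFP with lysine at 206, and compare it with two dimerizing versions, one with alanine at 206 and one with N149Y. Why? Because mCherry appears to pair weakly in bacteria, and that could replace the domain you discarded. A monomeric enzyme would offer no such help. Neither of your controls can reveal this, since both lack the binding sequence.

Keep the linker and tagged end fixed, and confirm intact fusions at similar levels. Include each free tag, and check that the full-length protein localizes with the monomeric one. Then score the fraction of fluorescent cells with dots, using about 100 cells from each of three cultures.

Dots with the monomer mean that your label needs no added dimerizer. Dots with only the dimerizing fusions, while free tags stay diffuse, mean that it is sufficient when dimerized. Dots with mCherry only are an unexplained tag effect. The evidence for this problem is thin and comes from E. coli, so let the comparison tell you whether it applies here.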